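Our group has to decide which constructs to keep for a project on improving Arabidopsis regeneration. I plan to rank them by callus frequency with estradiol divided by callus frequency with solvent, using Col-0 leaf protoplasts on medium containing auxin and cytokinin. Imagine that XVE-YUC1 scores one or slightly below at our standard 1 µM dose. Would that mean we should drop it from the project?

That score would be no reason to drop it. XVE-YUC1 protoplasts outdo wild type at forming callus even without estradiol, and the advantage is gone at 1 µM. My ratio would put the very improvement we want in the denominator, so I could discard a useful construct for having a good baseline.

I need wild type handled identically at each dose, including zero and a low dose such as 0.1 µM. I will rank constructs by their gain over matching wild-type wells, and keep XVE-YUC1 if it leads, with or without inducer.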